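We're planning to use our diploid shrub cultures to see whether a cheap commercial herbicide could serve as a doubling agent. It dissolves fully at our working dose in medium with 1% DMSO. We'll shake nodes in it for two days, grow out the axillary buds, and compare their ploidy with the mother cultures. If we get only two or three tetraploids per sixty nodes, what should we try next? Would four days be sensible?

Poor solubility is the usual suspect with a weak herbicide treatment, but yours dissolves fully.

Before optimising, notice that your reference material never goes through the dosing process. Getting a substance into living tissue is a treatment in itself, and it can lend apparent activity to something inert. People culturing mouse blood progenitors meet this with the little lipid-protein disks they use to deliver signals. Unloaded disks can boost cell numbers too, although the reason isn't known.

Your equivalent of an unloaded disk is two days of swirling in DMSO. If that accounts for your tetraploids, you'd be refining a recipe around a product that contributes nothing. Going to four days would lengthen both exposures together, so it couldn't separate them, and it might kill more nodes.

Nodes shaken with solvent and no antimitotic can produce tetraploid and mixoploid shoots, even from diploid axillary buds. Stress might be why, and the evidence comes from a single species, but your supposed yield is small enough to be explained that way. You could say only that the herbicide's contribution was unknown.

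I'd stay at two days and run several concentrations beside a solvent-only flask, all at 1% DMSO and subcultured alike. Put about sixty shoots from each group through the cytometer, one per node, and record deaths too. Continue with the herbicide only if some concentration clearly yields more tetraploids than solvent alone.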